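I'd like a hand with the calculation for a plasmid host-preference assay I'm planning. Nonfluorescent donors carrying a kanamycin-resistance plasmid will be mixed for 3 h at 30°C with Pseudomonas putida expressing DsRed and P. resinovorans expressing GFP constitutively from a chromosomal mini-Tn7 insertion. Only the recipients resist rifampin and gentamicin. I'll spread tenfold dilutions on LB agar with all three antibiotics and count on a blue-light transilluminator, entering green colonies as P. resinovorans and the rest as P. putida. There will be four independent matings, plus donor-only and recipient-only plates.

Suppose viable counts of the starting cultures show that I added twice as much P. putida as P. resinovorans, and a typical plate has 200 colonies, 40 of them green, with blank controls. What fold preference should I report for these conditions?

I start with 160 nongreen and 40 green colonies, a ratio of 4:1, against the 2:1 expected from the inputs alone. If that comparison proved wrong despite blank controls, I would look first at colour scoring, because empty plates cannot show whether colonies are identified correctly.

Any dim P. resinovorans would be entered as P. putida. For there to be no real preference, though, about 67 of the 200 colonies would have to be P. resinovorans, meaning that I had missed 40% of them. That seems unlikely with stable, constitutive chromosomal GFP in well-grown colonies. Conversely, P. putida can make fluorescent pyoverdine, but LB contains enough iron to keep production low, and that error would understate its advantage. DsRed also gives me a convenient check, since the nongreen colonies should turn red as it matures.

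I also wonder whether the starting ratio still describes the recipients during mating. To explain the whole excess, P. putida would need a full extra doubling over P. resinovorans within three hours. For two pseudomonads sharing conditions at 30°C, I would expect a smaller difference, so the starting viable counts are a reasonable denominator.

I would therefore report an approximately twofold preference for P. putida under these conditions, calculated as (160/40)/(2/1) = 2 and described as transconjugant yield per input recipient. Calculate that ratio for each mating using its own input counts, then give the geometric mean of the four with its interval.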